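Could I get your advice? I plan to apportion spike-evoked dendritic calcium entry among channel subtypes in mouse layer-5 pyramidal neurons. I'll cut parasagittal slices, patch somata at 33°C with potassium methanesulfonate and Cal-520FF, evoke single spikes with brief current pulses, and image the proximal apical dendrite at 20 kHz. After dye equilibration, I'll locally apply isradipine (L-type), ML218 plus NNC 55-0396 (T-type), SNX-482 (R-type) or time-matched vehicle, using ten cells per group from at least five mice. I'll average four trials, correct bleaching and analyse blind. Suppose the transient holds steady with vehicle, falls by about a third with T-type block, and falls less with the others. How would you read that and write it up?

What we measure here depends both on which calcium channels are available and on the voltage waveform that opens them. To turn reductions into shares, we need each drug to remove its own channel while leaving the backpropagating spike unchanged.

Several worries fall away quickly. Cal-520FF has low affinity, so saturation after one spike is unlikely. Equilibration and the steady vehicle response argue against loading drift, rundown or an application artefact. Incomplete block remains possible, and N-type and P/Q-type channels are untested, so we would not expect the reductions to sum to the whole.

Now suppose the ranking were wrong despite that steady baseline. SNX-482 also potently inhibits Kv4 potassium channels, particularly Kv4.3, and A-type current restrains dendritic spikes in these neurons. Blocking it could make the local spike taller or wider, admitting extra calcium through the remaining channels. A substantial R-type contribution could then appear as a small fall. Vehicle cannot reveal this, and the somatic spike may look normal during local dendritic application.

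The T-type result has a related ambiguity. Removing an inward current could shrink the local depolarization and reduce entry through other channels, while losing calcium-activated potassium current could push the other way, though results on such spike changes differ between labs. The proximal spike is fairly robust, so outright failure is unlikely, but modest changes in width matter because much of the calcium enters during repolarization.

We would write that the T-type blockers reduced the proximal transient by about a third, consistent with a substantial T-type contribution, while isradipine and SNX-482 produced smaller net reductions that do not establish smaller channel contributions. Before assigning shares or ranks, we would add one check, recording the spike at the imaged site before and during each drug by dendritic patch or voltage imaging. We are fairly confident that underestimating R-type entry is a real risk, though these data cannot tell us its size.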